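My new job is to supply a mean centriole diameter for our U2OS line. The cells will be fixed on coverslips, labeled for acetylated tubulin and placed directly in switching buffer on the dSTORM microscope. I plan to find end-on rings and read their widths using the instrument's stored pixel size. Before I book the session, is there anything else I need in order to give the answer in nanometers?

A hasty answer could come out too large if I remembered that centrioles sometimes measure small and added a correction for it. That shortfall belongs to expansion microscopy. There, prolonged methacrolein anchoring can keep a centriole from swelling as far as its gel, so dividing by the gel factor understates its width.

My cells stay on glass at their fixed size. They are never anchored or embedded, and the only conversion is from camera pixels to distance in the sample.

So this is an ordinary dSTORM measurement. I'll make sure the stored pixel size matches the objective and camera settings, record enough frames to fill in the rings, and correct the drift. Then I'll select round, end-on profiles, fit a circle to each, and calculate the mean diameter and its spread. I'll record the antibodies and localization precision too, so that others can compare their values with mine.

I'm booking the session and using the standard microscope calibration.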